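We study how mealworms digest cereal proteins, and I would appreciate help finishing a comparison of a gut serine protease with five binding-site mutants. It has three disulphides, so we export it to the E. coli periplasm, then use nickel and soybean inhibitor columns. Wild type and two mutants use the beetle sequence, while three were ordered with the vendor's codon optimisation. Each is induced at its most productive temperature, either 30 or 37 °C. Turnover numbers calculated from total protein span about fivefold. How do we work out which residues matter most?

Start by giving all six proteins the same production history. When folding is difficult, synonymous coding changes and induction temperature can by themselves move apparent turnover severalfold, potentially covering much of your range. The soybean inhibitor column offers no assurance against this, since sluggish molecules may bind it and end up in your total protein figure.

The first three stages carry most of the benefit.

1. Recreate the three vendor mutants by site-directed mutagenesis of the beetle sequence.
2. Make wild type at both temperatures and measure activity per milligram after purification. Let that decide your temperature, because the more productive culture can give the poorer enzyme. With a native gene, 30 °C is a sensible first guess, though no combination always wins.
3. Fix that temperature, the strain, the induction and both columns for the whole panel. Make up any shortfall with larger cultures.
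4. Repeat production from separate colonies. The variation between those batches, rather than the curve-fitting error, is your yardstick for a residue's effect.
5. Where a titrant is available, measure functional sites and calculate kcat = Vmax/[active sites]. Record what fraction of the total enzyme they represent.
6. Look for declining rates at the top of each substrate series, and fit v = Vmax/(1 + Km/[S] + [S]/Ki) if you see them. Lean on kcat/Km whenever Km approaches Ki or the end of the series.
7. For residues central to your argument, produce mutant and wild type together at the second temperature and verify that the ratio is similar.

If you present the current numbers meanwhile, call them apparent and explain that residue effects cannot be separated from expression effects. No fixed adjustment will repair them.

The basis for this caution is slim, and faulty folding is a likely but unproven explanation. Stage 2 will show directly whether temperature affects your own protease.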